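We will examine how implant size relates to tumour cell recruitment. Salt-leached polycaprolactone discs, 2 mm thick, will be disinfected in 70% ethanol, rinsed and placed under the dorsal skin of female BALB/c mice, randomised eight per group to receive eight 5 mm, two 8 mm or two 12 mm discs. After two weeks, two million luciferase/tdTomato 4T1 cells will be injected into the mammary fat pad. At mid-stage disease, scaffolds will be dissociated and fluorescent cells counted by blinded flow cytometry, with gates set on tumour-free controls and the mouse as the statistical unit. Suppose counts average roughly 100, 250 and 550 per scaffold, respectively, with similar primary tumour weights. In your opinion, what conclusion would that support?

The result would support the conclusion that larger scaffolds accumulate more tumour cells, approximately in proportion to their size, with no evident gain in cells per unit of material.

The 5, 8 and 12 mm discs have volumes of about 39, 101 and 226 cubic millimetres. Dividing the counts by these gives roughly 2.5, 2.5 and 2.4 cells per cubic millimetre. A nearly sixfold increase in volume therefore leaves the density essentially unchanged.

Because the smallest discs are implanted eight to a mouse, one might wonder whether they share a limited supply of circulating cells, lowering each disc's count. That would require the implants to remove a substantial fraction of those cells from the blood. Small subcutaneous scaffolds receive only a tiny share of cardiac output, while the primary tumour keeps shedding cells and most are cleared in the lungs and other organs. One disc should therefore have very little effect on what reaches another.

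The counts agree with this. The 8 and 12 mm groups both carry two discs, so they show the size relationship with implant number held constant, and their density predicts just under 100 cells for a 5 mm disc, matching the eight-disc group. Totals per mouse are about 800, 500 and 1,100, tracking total implanted volume with no sign of a ceiling. Competition does not explain the pattern.

Similar primary tumour weights make unequal tumour burden an unlikely explanation, while randomisation, blinded counting and analysis by mouse make the comparison sound. Report each group's cells per scaffold and per unit volume, with confidence intervals calculated across mice. For these 2 mm thick discs at this disease stage, a 12 mm implant yields about five and a half times as many tumour cells as a 5 mm implant.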